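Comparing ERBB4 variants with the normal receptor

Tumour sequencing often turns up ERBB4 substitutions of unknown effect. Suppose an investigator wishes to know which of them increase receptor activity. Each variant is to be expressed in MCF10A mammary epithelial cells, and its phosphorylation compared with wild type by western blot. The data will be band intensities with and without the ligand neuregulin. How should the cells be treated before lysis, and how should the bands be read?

The culture conditions largely decide what the blot can reveal. After overnight serum starvation and ten minutes of neuregulin, activating variants can be indistinguishable from wild type. A match obtained this way is reported as "undetermined".

To expose the difference, maintain early, passage-matched lines for eight days in medium with 10% serum and no EGF, both with and without 50 ng/mL neuregulin-1β. Include wild type and the activating variant S303F. Measure growth in the same media, as day 8 viability divided by day 0 viability, normalised to wild type.

Probe the lysates for phospho-ERBB4, total ERBB4 and a loading control. Since extra receptor can itself strengthen the phospho band, compare phospho/total ratios within each medium. A ratio above wild type supports greater activation per receptor, whereas a signal that rises only in step with total ERBB4 points to abundance.

When a variant shows no difference, consult the S303F lane. Repeat the experiment if that control also failed, and otherwise record the variant's activation as "not detected in this model".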